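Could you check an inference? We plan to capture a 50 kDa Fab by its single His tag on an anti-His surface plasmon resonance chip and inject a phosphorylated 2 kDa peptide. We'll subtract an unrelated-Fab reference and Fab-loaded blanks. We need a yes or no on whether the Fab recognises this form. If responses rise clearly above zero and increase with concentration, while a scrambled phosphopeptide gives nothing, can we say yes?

Your setup has a lightly tethered layer meeting a new solution, and such layers can shed material while being measured. With singly His-tagged Fabs, antigen binding appears to cause extra release that blanks don't share. Because the Fab is so much heavier than the peptide, this can bend the curves and spoil fitted rates.

It may well happen on your chip. To mislead you, though, it would have to change the answer you need, and you are asking only whether binding occurs. Departing Fab removes mass, so it can shrink a positive response but cannot create one. Your reference and scrambled peptide already address nonspecific sticking.

So yes, that outcome would show recognition. Run the experiment as planned and present the subtracted curves alongside the control.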